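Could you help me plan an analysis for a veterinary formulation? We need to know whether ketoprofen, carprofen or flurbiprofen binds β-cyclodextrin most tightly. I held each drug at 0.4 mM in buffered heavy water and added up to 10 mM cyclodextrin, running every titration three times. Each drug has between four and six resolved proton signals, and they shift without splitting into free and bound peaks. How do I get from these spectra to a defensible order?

Aim for one global Kd per drug. Your compounds have no truly equivalent reporter proton, so selecting one from each could decide the outcome by accident.

Begin with diagnostic fits of every signal. Since Kd may be near your drug concentration P, use δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), where L is total cyclodextrin and S = P + L + Kd.

Now examine the outlying values. If they come from slight or almost straight responses, go ahead with the global fit, giving each proton its own δ₀ and Δδmax. It leans on the big shifts and is usually more precise than an average. Present the per-proton values too, with intervals from your replicates. If big shifts that plateau contradict each other, rule out pH and reference drift, then report each apparent Kd separately.

Last, recalculate the order with one proton missing at a time. If two drugs trade places, say so and name the proton. Pooling has good support for cyclodextrin–drug complexes, but check by calorimetry before committing to a formulation.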